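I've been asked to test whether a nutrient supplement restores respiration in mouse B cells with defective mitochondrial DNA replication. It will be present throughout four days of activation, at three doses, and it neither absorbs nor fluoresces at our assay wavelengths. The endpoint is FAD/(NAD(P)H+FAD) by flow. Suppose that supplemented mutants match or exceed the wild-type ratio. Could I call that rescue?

Optical interference would be anyone's first thought, but this supplement is invisible at our wavelengths. What bothers me is the timescale. I associate low ratios with poor respiration because of what inhibitors do within minutes. Cells that spend days growing around a fault may end up with different pools and pathways, so I can't assume which side of normal they start on.

If my untreated mutants already sit above wild type, a useless supplement would pass. One that restored the normal activation-induced gain in NAD(P)H might lower the ratio and look harmful.

And these mutants can sit above wild type, keeping NAD(P)H near resting levels while respiring less. Spared, nuclear-encoded succinate dehydrogenase might add FAD signal, though that's unproven. Labs don't all find the reversal, so I need to establish it in our cells.

I'll run resting and activated cells of each genotype, with and without supplement, and plot both channels separately. Aliquots will get 45–60 minutes in medium with or without glucose, a baseline reading, and then oligomycin, titrated around 10 µM. Rescued cells should regain the NAD(P)H rise that deficient cells largely lack. I'll claim rescue only if that response returns and oxygen consumption agrees.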